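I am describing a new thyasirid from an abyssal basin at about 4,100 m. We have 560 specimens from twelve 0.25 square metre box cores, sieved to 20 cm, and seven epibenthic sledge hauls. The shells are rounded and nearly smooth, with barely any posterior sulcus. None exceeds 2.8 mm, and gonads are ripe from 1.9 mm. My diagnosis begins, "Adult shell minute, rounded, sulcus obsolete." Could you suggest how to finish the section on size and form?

Hold back "adult shell minute" until you have looked at material collected another way. Sledges skim the surface, and your cores cover little ground and stop at 20 cm, so every station could have missed the same larger animals. Ripe gonads do not settle the matter, because bivalves can go on growing and changing shape after maturity.

1. Tabulate lengths by gear, with penetration, sieved depth and area.
2. Put most of your effort into finding trawls that came up full of sediment, including older museum lots from the basin. Examine large thyasirids filed under other names. If you sail again, sieve the deeper core layers separately.
3. Calculate what the cores could miss. With no large animals in area A, the 95% upper density limit is about 3/A. Your 3 square metres therefore allow about one per square metre, more if they are patchy, and say nothing about life below 20 cm.
4. Lay out a growth series and plot proportions against length. Young shells can be rounder, with a weaker sulcus, lunule and sculpture, and their lateral pouches can be less lobed. This could affect your choice of genus. If shape is still changing at 2.8 mm, do not call it final.
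5. Match any larger candidates to your series by prodissoconch size and sculpture, or by DNA.
6. Give maximum size and ripe size separately. If no deep, bulky samples turn up, write: "Examined shells reach 2.8 mm, with ripe gonads from 1.9 mm. The gear may have missed larger individuals, and full-grown size and form are unconfirmed."

Your species may well be minute, as many are. The concern rests on a few field observations, which give no correction factor, and deep burial, rarity and patchiness are untested explanations. Finding the same ceiling in deep-digging trawls would strengthen your diagnosis far more than another sledge series.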